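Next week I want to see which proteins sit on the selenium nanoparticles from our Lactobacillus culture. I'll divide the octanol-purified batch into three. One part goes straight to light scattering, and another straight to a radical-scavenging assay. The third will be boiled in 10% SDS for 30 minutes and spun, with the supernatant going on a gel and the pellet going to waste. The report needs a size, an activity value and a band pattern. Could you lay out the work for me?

Your design works as it stands.

Detergent becomes a concern when the washed particles are later sized or used. Mild 2% Triton X-100 can clump them more than boiling 10% SDS while taking off less cap. With SDS, labs see different things even from the same strain, from no significant shift in diameter to stepwise enlargement as cap is lost, and the reason hasn't been found. Anyone keeping washed particles should therefore measure aggregation and cap composition separately.

You are discarding that pellet. Your size and activity values come from particles that never meet detergent, so you need no wash comparison. SDS removes cap protein, which is just what the gel requires.

1. Mix the stock well and take all three portions at once. Note the particle concentration, so that you know the dry mass in each.
2. Dilute the first portion in water and record its diameter and polydispersity as usual.
3. Run the scavenging assay on the second, with your normal blanks and standards.
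4. Heat the third in 10% SDS at 100°C for 30 minutes, using a screw-cap tube.
5. Let it cool to room temperature and spin at 16,000 g for 20 minutes. Leave the refrigeration off, since SDS precipitates in the cold.
6. Transfer the supernatant to a clean tube and put the pellet in the selenium waste.
7. Dilute the extract into reducing sample buffer, allowing for the detergent already present so that the final SDS concentration is about 2%. Heat at 95°C for five minutes.
8. Load it beside a molecular weight ladder, run the gel and stain it.

Report the diameter and activity as properties of the untreated particles, and the bands as the SDS-extractable proteins from that same batch.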